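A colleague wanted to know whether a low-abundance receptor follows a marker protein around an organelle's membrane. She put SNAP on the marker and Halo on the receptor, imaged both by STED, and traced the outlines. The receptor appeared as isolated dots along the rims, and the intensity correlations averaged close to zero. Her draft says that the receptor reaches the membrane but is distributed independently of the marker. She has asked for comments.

Claiming independence mistakes an unusable profile for a biological finding. Sparse STED dots can show location, but partial labelling and few photons make their intensities largely chance, pulling correlation towards zero. She should move Halo, which usually labels more densely than SNAP, to the marker and keep STED for that channel. She should record the receptor confocally as a GFP fusion, then correlate along the STED outline, at confocal resolution. This preference rests on observed signal quality, so she should first check that profiles reproduce in her dimmest sample.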